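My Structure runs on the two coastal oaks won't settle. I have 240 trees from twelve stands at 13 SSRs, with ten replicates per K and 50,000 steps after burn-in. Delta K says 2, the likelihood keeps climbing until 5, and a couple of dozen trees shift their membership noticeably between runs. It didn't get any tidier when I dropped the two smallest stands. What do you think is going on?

My best bet is that you have two real groups, the species, with weaker structure inside them that your chains are too short to resolve. Delta K favours the top split, and the likelihood often creeps up beyond any useful K, so that disagreement is normal. The shifting trees matter more.

First align the replicates in CLUMPAK or pong, since cluster labels swap between runs, and look at K = 2 alone. If memberships agree within a few percent, your species assignments are usable and only the finer splits are uncertain. Then consider these causes in order.

1. The chains haven't converged, especially if trees shift even at K = 2. Rerun K = 1 to 6 with 100,000 to 200,000 burn-in, 500,000 to a million steps and 20 replicates, using admixture and correlated frequencies. Check that alpha levels off. If the species are unevenly sampled, infer a separate alpha per cluster, starting near 1/K.

2. Weak stand differences or isolation by distance allow several equally good solutions. You would see distinct groups of runs with similar likelihoods, however long they go. Analyse each species separately, try LOCPRIOR, and plot genetic against geographic distance.

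3. Relatives or clones are forming their own clusters, typically within single stands. Check for matching genotypes and high relatedness, then rerun with one tree per clone or family.

4. The shifting trees have little information behind them. Check their missing data, screen for null alleles within each species, and rerun without suspect loci.

While those run, do a PCA with the shifting trees highlighted. Well-genotyped trees lying between the species may be hybrids, which should settle at intermediate membership in longer runs. Trees inside one species' cloud point to unstable subdivision.

If higher K still won't settle, report K = 2 with credible intervals and show the alternative solutions. Separating backcrosses reliably would probably take a diagnostic SNP panel.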